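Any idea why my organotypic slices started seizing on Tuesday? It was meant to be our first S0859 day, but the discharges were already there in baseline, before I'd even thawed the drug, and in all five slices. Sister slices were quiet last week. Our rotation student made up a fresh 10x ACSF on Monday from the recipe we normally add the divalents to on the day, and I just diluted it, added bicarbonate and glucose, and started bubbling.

Your ACSF almost certainly had no calcium or magnesium. That recipe leaves them out of the 10x, and you added only bicarbonate and glucose. Losing magnesium unblocks NMDA receptors, and losing both lowers firing threshold, which would explain discharges in all five slices before any drug.

1. Ask the student whether any divalents went into the stock, and check the weighing notes, so you don't add them twice.
2. Make fresh 1x, bubble it for 10 to 15 minutes, then add your usual amounts, typically 2 mM CaCl2 and 1 to 2 mM MgCl2. That is 2 mL and 1 to 2 mL of 1 M stocks per litre. Bubbling first prevents precipitation.
3. Record from an unused sister slice for 20 to 30 minutes. If it is quiet, go ahead with S0859.
4. If it still discharges, remake the stock yourself, since excess KCl is the next suspect and an osmolarity check can miss it. If verified ACSF also fails, look at the cultures, which often become epileptiform with age or after a feeding problem.

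Leave Tuesday's slices out of the drug experiment, because prolonged seizing can change excitability and chloride handling for good. Label the bottle "No Ca or Mg, add on the day" and put both on a tick list beside it.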